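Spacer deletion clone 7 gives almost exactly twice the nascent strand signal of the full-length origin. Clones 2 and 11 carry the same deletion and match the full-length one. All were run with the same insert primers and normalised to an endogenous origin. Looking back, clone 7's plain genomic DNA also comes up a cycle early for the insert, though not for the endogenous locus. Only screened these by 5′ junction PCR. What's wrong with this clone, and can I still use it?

Clone 7 almost certainly carries two copies of the insert. One cycle early in genomic DNA means about twice the template, which accounts for the doubled nascent strand signal. Normalising to an endogenous origin doesn't correct for that, and 5′ junction PCR only shows that at least one copy landed correctly. Per copy, it agrees with clones 2 and 11 that the deletion has no detectable effect.

The likeliest arrangement is a tandem integration at the target, followed by a second copy elsewhere. Targeting of both alleles is also possible if both were available.

First confirm the copy number by digital PCR or replicate genomic qPCR against clones 2 and 11. Then run PCRs for the 3′ junction, vector backbone and unmodified allele, plus one with outward-facing insert primers. A head-to-tail product indicates a tandem, while loss of the unmodified allele points to biallelic targeting. Backbone suggests a tandem or random integration. If it stays ambiguous and you need to know, do a Southern blot with an insert probe.

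I'd leave clone 7 out of the main comparison. You can normalise to its own genomic DNA and report it as supporting evidence, but that averages two copies that may behave differently. Use clones 2 and 11, thawing another if you need a third, and check the 3′ junction and copy number in those and your full-length control too.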